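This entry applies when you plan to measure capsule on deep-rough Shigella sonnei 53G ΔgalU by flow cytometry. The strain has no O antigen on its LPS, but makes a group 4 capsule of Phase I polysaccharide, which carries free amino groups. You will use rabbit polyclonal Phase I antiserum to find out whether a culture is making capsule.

Formalin-fixed cells of this strain bind the antiserum strongly and specifically, whereas live cells give a faint, inconsistent signal. Keeping cells alive to spare their amino groups can therefore make an encapsulated culture look negative.

1. Collect cells at OD600 0.5, so that cultures are comparable. Include a polymer-negative strain to check specificity.
2. Before any wash, dilute to 2 × 10^7 CFU/mL in 0.5% formalin in PBS and agitate overnight at room temperature. This step matters most, because fixation after staining cannot recover the signal.
3. Wash out the fixative and add antiserum at 1:5000 for one hour at 4°C. Give a parallel tube unrelated antiserum to reveal nonspecific binding.
4. Wash in PBS with 1% BSA, then add fluorescent secondary antibody for one hour on ice to label the bound primary.
5. Wash and post-fix in 4% formalin in PBS for 20 minutes on ice to preserve the stain.
6. Subtract the secondary-only mean fluorescence to remove background, and base your capsule call on that value.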